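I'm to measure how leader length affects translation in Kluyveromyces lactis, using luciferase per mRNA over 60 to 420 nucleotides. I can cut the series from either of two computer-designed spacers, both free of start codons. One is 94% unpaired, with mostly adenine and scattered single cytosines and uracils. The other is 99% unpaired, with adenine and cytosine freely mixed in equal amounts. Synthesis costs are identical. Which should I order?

The higher score comes with a narrower recipe, and I'll be adding that recipe in increasing doses. With few ingredients, particular combinations recur often. If any is active, its effect will track size.

The second spacer is likely to repeat a short cytosine-rich motif of the kind reported to repress budding yeast initiation. Accumulation of these probably makes length look costlier than it is. I don't know that K. lactis responds as Saccharomyces does, but I could end up reporting repression as slow scanning.

I'll order the first, since both implicated motifs need adjacent cytosines, though choosing by that rule is untested. I'll insert it between a constant first 45 nucleotides and a constant start context, check junctions for motifs, and refold every version. I'll also count adenine tracts, which could hide some of the cost. To test my suspicion, I'll make one extra 420-nucleotide leader with the motifs added and pairing kept low. If they repress here, its output should be lower.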